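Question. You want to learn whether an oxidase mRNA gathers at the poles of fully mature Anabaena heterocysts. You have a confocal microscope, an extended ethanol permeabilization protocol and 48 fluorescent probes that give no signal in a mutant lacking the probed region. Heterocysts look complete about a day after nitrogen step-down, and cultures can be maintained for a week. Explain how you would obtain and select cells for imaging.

Model answer. Off-target binding is the obvious concern, but the blank deletion mutant answers it.

More important is that a reagent supplied from outside must reach the interior of a heavily walled structure. Whatever it cannot reach fails to respond, however much target is there. In protein purification, for example, lysozyme added to intact bacteria can leave wall-binding contaminants behind, probably because some of the wall is inaccessible to the enzyme.

Here the probes face the heterocyst envelope. Harvesting as soon as cells look complete could yield only blanks, suggesting that mature cells lack the message or can never be probed. What general reasoning cannot supply is that the loss is temporary. Labeling is reliable until about 20 hours, absent at 24 and present again at 48, probably because the envelope loosens with age.

I would therefore take the main harvest near 48 hours, with others at 18, 24 and 36 to locate the gap in my strain. After formaldehyde fixation, I would use 70% ethanol for one hour at room temperature, 3–5 hours at 4°C and another hour at room temperature. Rather than dismissing late positives as new proheterocysts, I would identify mature cells by reduced pigment and thick brightfield envelopes. I would score polarity in those and report the fraction labeled, since they may be an aging subset.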